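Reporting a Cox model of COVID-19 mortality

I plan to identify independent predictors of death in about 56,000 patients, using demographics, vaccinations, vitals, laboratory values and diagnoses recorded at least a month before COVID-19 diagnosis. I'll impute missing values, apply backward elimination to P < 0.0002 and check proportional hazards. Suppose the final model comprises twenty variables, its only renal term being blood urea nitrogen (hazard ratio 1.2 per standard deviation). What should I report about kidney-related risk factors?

Blood urea nitrogen (BUN), creatinine, eGFR and diagnosed kidney disease carry overlapping information. Could elimination have discarded a real risk factor? Yes, even with 56,000 patients. If kidney disease raises both BUN and mortality, adjusting for BUN absorbs part of its association, and the remainder may miss P < 0.0002. BUN also reflects hydration, heart failure and protein breakdown, so it is not purely renal.

Report that higher pre-infection BUN predicted death (adjusted hazard ratio 1.2 per standard deviation, with its confidence interval), possibly as a marker of kidney impairment. List the eliminated renal terms without calling them unimportant, and estimate kidney disease's association separately, adjusting for confounders but omitting BUN and other renal measures.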